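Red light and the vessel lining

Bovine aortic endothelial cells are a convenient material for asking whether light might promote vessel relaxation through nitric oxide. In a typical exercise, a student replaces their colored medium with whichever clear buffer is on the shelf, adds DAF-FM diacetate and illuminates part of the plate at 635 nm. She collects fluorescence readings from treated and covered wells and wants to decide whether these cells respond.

Choosing a buffer also chooses what the cells have to respire. With pyruvate, red light can lift the signal by roughly 15%. With no substrate, the effect can vanish, and with succinate it can become a drop of around 20%. Covered wells alone cannot expose this problem, because they reveal only what light does in that particular buffer. The student could call her cells unresponsive when they are merely unfed.

Begin with DPBS containing 8 mM sodium pyruvate and 5 µM DAF-FM diacetate at 37°C. On the same plate, include substrate-free wells and wells with any other fuel you intend to use. Even glucose should not be assumed equivalent. Give every buffer its own foil-covered shams, and report 100 × (exposed − sham)/sham alongside raw readings. If shams are dim and the response is flat or negative, repeat with pyruvate before adjusting the lamp.

The pattern is known only from one retinal line, and its mechanism is unsettled. Use the side-by-side plate to establish the direction and size in endothelium.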